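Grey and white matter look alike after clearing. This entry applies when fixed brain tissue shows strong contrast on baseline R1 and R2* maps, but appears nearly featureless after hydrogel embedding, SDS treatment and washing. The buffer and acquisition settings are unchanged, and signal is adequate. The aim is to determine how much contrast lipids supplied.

Check the specimen's size before crediting lipids. Swelling of up to roughly threefold by volume dilutes the remaining material, and PBS washes do not undo it. Transfer the specimen to 47.5% 2,2′-thiodiethanol (TDE), wait for steady volumes and rates, and rescan once both tissues are near baseline size. Calculate 1 − C(after)/C(baseline), where C is the white-minus-grey rate, and quote both PBS and TDE results. Contrast can partly recover, but this rests on sparse evidence, so test each rate separately. Scan the medium too, as TDE has relaxation effects of its own.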